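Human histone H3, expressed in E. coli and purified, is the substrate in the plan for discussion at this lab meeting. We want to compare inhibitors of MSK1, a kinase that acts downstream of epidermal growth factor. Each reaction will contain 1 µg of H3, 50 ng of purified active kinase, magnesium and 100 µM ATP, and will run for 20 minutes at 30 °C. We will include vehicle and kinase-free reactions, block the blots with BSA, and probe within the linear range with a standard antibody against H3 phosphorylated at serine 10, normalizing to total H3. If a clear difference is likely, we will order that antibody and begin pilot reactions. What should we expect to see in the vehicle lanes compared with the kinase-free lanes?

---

A band on this blot requires the antibody to find phosphate on serine 10 of H3, at roughly 15 to 17 kDa. Would any be there without kinase? E. coli does not normally put that modification on histones, so the substrate should start unphosphorylated. At most, I would expect faint cross-reactivity with the unmodified protein.

Could the antibody miss phosphate that is present? Some serine 10 antibodies are hindered by neighbouring modifications, such as methylation or acetylation of lysine 9. Bacterially expressed H3 should essentially lack those marks too. MSK1 can also phosphorylate serine 28, but that is too distant to disturb a short epitope around serine 10. BSA is a suitable blocker for this detection.

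Does MSK1 need something that the tube lacks? In cells, epidermal growth factor activates it through upstream MAP kinases, but this enzyme is supplied already active. Serine 10 is a direct MSK1 target on the flexible histone tail, and it is accessible in free H3 without assembly into nucleosomes. Magnesium and ATP are both provided.

Will there be enough product, then? One microgram of H3 is about 65 picomoles, and 50 ng of kinase is about half a picomole. Even one turnover per minute would give around 10 picomoles in 20 minutes, or some 150 ng of phosphorylated H3, which is ample for a Western blot. ATP at 100 µM supplies 100 picomoles per microlitre, so it will be in large excess at any ordinary reaction volume. Total H3 normalization and detection within the linear range should keep the comparison fair.

I expect, with high confidence, a clear phospho-serine 10 band in the vehicle lanes and little or none in the kinase-free lanes, with similar total H3 in both. Order the antibody and begin the pilot reactions as planned.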